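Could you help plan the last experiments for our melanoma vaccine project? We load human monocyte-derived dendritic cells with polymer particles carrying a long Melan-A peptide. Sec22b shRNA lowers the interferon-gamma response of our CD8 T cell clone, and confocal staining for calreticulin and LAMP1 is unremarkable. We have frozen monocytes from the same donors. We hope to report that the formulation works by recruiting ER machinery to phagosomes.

Use the first thaw to look at storage endosomes, which your stains miss. In mouse cells, Sec22b shRNA can leave very few of them. Loss of their enzyme IRAP is sufficient to accelerate phagosome maturation and compromise cross-presentation, so it could mimic failed ER recruitment. That depletion is documented with just one hairpin and no rescue, so you must establish whether it occurs in human cells.

1. Give priority to staining IRAP and syntaxin 6 together with Sec22b, keeping LAMP1 as a reference. Acquire at least ten unsaturated planes, with acquisition matched to non-targeting cells.
2. For each donor, plot both markers' cellular means against residual Sec22b. A shared decline flags the problem, while preserved signals make it unlikely.
3. If they decline, pulse with ovalbumin beads for 20 minutes and chase for zero or 40 minutes. Measure LAMP1, Rab7 and surviving ovalbumin on isolated phagosomes, and assess ER recruitment through phagosomal TAP or calnexin.
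4. Test whether shRNA-resistant Sec22b brings back the endosomes and the clone's response.

Even successful rescue leaves both routes open, so base any ER claim on the phagosome measurements as well.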